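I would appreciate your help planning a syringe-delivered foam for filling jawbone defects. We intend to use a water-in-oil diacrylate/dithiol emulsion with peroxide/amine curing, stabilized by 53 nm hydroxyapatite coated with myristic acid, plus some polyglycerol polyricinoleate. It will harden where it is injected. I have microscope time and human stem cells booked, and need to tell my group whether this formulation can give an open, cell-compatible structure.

A verdict based on one premixed batch could reject a usable formulation. Early, limited observations show no stable emulsion when surfactant precedes the water, and closed pores when it follows all of it. Yet the same ingredients give a stable, connected foam when surfactant goes in immediately before the last water portion. Laboratories have had mixed results, so my plan checks this in your hands.

First, prepare the reference batch. Sieve the particles and confirm a coating coverage of 17–38 µmol/m². Suspend them at 8.5 wt% in two lots of monomer, each 90 mol% neopentyl glycol diacrylate to 10 mol% 1,4-butanedithiol. Include benzoyl peroxide in one and trimethylaniline in the other, each at 1 wt%.

Second, measure out 1% w/v aqueous calcium chloride to occupy 68.5% of each emulsion's volume. Of its three portions, work in two successively with 25-second bursts of shaking.

Third, combine the surfactant, at a dose of 2.5 wt%, with an equal mass of the dithiol. Add it, and only then shake in the water you held back. Dispense the two emulsions together through a static mixer and hold them at 37 °C overnight.

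Fourth, repeat this on a small scale with surfactant moved to the very start and to the very end. Match dose, dilution and mixing, or you won't know whether timing explains a difference.

Fifth, log any separation and use your microscope session for electron images of fractured samples. Look for windows even if the emulsion seemed flawless. Seed your cells on unwashed material, since a filler that hardens in the jaw cannot be washed first.

Tell your group to anticipate modest interconnection, with smaller pores and slightly lower viability than without surfactant. Cell migration through this foam has not been established.

If all three versions separate, return to the coating and mixer. If the stable ones are all closed, try lowering particles or increasing surfactant and retest the cells. Otherwise, take forward the simplest version that is stable, open and acceptable to your cells.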